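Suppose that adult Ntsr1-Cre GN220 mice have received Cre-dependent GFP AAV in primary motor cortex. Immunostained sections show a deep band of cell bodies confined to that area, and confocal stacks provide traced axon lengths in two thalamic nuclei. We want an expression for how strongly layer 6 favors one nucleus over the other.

Labeled axons represent whichever cells express Cre at the injection site. In medial prefrontal cortex, where labs variously find layer 5a or layer 6 labeling, that identity needs checking in one's own mice. These injections are in primary motor cortex, where the line labels layer 6 corticothalamic cells, so the usual reading holds.

Traced length L grows with imaged volume V, giving density D = L/V. Density also scales roughly with the number of labeled cells. Both nuclei share that number, so it cancels in the ratio D1/D2. Report this ratio for each mouse as its layer 6 preference.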